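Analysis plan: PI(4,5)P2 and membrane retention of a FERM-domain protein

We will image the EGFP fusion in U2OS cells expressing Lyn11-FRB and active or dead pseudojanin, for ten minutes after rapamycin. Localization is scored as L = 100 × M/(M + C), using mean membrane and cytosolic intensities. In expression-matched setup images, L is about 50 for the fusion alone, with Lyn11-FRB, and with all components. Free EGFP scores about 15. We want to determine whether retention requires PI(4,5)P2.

The fusion scores the same with and without Lyn11-FRB, and far above free EGFP. This matters because the anchor can sometimes reduce a protein's membrane localization before rapamycin is added. A dead-enzyme control would share that reduction and normalization would hide it, so a negative result would need checking by anchor-free constitutive depletion. Here the starting localization is intact, and the standard analysis applies.

Each cell's L will be expressed as a percentage of its pre-rapamycin mean. We will compare active and dead enzyme at ten minutes, treating independent transfections as replicates. Complete release would leave 100 × 15/50, or 30%, which gives ample room to detect a response. Separate wells will confirm that rapamycin releases a PI(4,5)P2 reporter.

A greater decline with active enzyme will be read as a requirement for PI(4,5)P2 in retention. If both groups hold steady while the reporter leaves, we will conclude that bound protein withstands depletion over this interval. Either conclusion will be limited to retention over minutes.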